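A measurement along one axis merges everything that lands at the same point. When DNA damage is measured by incorporating fluorescent nucleotides, impurities in the dye stock can travel through the gel with the DNA. The band looks clean and lies far from free nucleotide, yet it overstates the labeling.

Likewise, in capillary electrophoresis, loose plasmid DNA can arrive together with the lipid particles meant to enclose it. Seeing no separate peak, you conclude that all the DNA is packaged. Both times, a lone signal is mistaken for a lone substance.

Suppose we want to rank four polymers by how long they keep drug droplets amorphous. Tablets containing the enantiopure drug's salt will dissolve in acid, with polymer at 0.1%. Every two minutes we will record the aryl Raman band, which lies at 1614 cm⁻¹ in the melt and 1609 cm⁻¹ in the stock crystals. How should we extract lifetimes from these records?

Our axis is wavenumber, and anything at 1614 will be counted as amorphous, just as the impurity was counted as labeled DNA. The drug could have another polymorph at that very position, and its droplets could crystallize while staying round. Timing the shift to 1609 could therefore exaggerate lifetimes and reward a polymer that merely favours the other crystal.

No cleanup will help, since the intruder is the drug itself. The steady band argues against the stock form alone, so define the lifetime by the first appearance of order. Image the tablet surface, cloudy liquid and precipitate separately over time, while wet, by second harmonic generation, which detects enantiopure crystals. Rotate the polarization, and overlay Raman images to recognise leftover salt. In replicate runs, count as amorphous only those times with no order and a whole spectrum matching the melt.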